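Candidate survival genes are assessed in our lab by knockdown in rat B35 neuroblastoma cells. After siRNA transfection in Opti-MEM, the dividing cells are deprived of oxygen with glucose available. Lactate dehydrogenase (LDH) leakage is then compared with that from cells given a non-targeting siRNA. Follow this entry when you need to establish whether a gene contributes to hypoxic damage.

1. Return transfected cells to 10% fetal calf serum and keep them there throughout hypoxia. Serum-stimulated translation seems to be what exhausts their ATP. Cells left in transfection medium may suffer too little for any knockdown to help, and a little serum may not suffice.
2. Deoxygenate complete medium for about 15 hours in 95% N₂/5% CO₂, and exchange it immediately before exposure, so that hypoxia starts promptly.
3. Establish timing with control transfectants at 24, 48 and 72 hours, crossing serum or none with hypoxia or normoxia. Aim for definite but partial damage. This check matters because labs disagree: the effect rests on a single human line, and lowering serum harms certain hypoxic non-neuronal tumour cells.
4. Report 100 × (sample − blank)/(maximum − blank). A medium-only blank removes serum's LDH, while Triton-lysed wells for every condition allow for unequal growth.
5. Use cycloheximide at 5 µg/mL as the protected reference, and assay translation after any protective knockdown. Silencing a growth gene could rescue cells just by reducing their energy use.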